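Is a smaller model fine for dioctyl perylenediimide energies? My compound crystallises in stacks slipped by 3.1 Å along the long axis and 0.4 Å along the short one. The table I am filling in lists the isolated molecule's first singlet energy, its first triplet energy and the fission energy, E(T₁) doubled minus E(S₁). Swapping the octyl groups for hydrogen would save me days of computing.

Yes, use hydrogen. Those slips would matter if you were calculating the singlet fission coupling between neighbours, because chains lying over the adjacent core can change it by up to a factor of about two. That job calls for ethyl or longer. Your table concerns an isolated molecule, which has no neighbour to touch. The frontier orbitals have nodes at the imide nitrogens, so expect the swap to move excitation energies by roughly 0.05 eV at most. Optimise the capped monomer, compute both states at the same level and take the difference as planned.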